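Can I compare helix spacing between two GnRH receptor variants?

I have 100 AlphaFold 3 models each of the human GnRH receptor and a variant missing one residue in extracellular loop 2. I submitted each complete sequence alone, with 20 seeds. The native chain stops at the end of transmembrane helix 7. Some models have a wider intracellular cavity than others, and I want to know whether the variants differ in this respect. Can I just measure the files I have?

The usual approach is to predict the whole receptor and measure its confident helices, and its flaw is that a disordered C-terminal tail can end up in the effector cavity. There it can stand in for a binding partner and bias the opening. Hiding it afterward leaves the helices where they were, so receptors with such tails need a new prediction from a shortened sequence.

Your receptor, however, ends at helix 7. It has no tail to insert and nothing to trim, so yes, measure the files you have.

First, check that both runs used the same template and alignment settings and that the seven helices pack sensibly. Your 100 models per variant are a reasonable sample.

Second, take two intracellular Cα distances from each model. Generic positions 3.50 and 6.36 report the outward movement of helix 6. The common second pair, 5.58 and 8.47, relies on a helix 8 that you lack, so choose a confidently placed alternative such as 5.58 and 7.53.

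Third, take two distances across the ligand pocket, and record whether the N-terminus dips into it. Match residues by alignment, because the deletion shifts the later sequence numbers.

Fourth, plot each pair of distances as a two-dimensional histogram, with the same axes for both variants. Add experimental inactive and active structures as landmarks, borrowing from related receptors if necessary.

Fifth, compare the whole distributions. Splitting the seeds into two halves will show whether a difference repeats or rests on a few unusual models.

Finally, take any repeatable difference to a G protein recruitment assay or a conformational sensor, controlling for surface expression. How often the program draws a shape does not tell you how much time the real protein spends in it.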